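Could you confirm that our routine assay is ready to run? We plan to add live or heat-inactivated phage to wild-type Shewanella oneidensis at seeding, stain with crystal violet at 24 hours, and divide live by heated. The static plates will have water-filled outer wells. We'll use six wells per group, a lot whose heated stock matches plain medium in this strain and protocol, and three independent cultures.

Most people would ask about evaporation at the edges, but your samples are all in the inner wells.

The more interesting feature is that your reference is a processed biological preparation. If such a reference has an effect of its own, that effect is wrongly counted as zero. Heated phage stock can increase biofilm, for reasons unknown, making stimulation look weaker and removal stronger. Laboratories' experiences are mixed, so it needs checking for each system.

The distortion requires heated wells to differ from plain-medium wells, however, and you already have that check for this lot, strain and schedule. With their ratio at one, either denominator gives the same answer.

Please go ahead. Dilute the two stocks identically, add 10 µL per 200 µL culture, and divide the blank-corrected live mean by the heated mean within each experiment.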